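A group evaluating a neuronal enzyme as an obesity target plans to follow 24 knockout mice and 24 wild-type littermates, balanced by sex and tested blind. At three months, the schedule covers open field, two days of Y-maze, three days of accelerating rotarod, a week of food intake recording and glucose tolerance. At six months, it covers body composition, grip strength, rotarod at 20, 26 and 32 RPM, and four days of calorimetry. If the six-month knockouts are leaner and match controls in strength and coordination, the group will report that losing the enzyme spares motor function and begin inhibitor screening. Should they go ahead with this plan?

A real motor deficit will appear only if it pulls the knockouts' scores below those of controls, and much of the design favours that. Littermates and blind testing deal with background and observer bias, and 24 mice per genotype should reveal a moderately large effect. The mice will not be new to the rod at six months, however. Could an impaired animal reach a normal score by another route? Time on the rod reflects learned skill as well as coordination, and three days of accelerating trials teach that skill. Equal practice need not bring equal benefit, since clumsy mice that can still learn have more room to improve. Nothing guarantees that three months or a switch to fixed speeds will erase the lesson. A tie could therefore mean either normal coordination or a compensated deficit.

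The group should go ahead, but add a difficult task that the mice have never met, such as a narrow beam scored for foot slips, alongside the six-month rotarod. Scores should be analysed with body weight, because lighter mice may also stay on more easily. Motor function should be reported as spared only if the unfamiliar task also excludes a meaningful deficit. Impairment on that task alone would suggest compensation and should be resolved before screening.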